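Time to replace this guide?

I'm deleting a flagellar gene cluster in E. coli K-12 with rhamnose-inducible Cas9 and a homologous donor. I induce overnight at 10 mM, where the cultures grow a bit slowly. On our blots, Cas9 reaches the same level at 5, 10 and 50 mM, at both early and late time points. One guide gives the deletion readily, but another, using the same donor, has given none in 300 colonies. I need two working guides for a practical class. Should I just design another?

Yes, design another. The time to hesitate is when the inducer has been held low to keep a Cas9-sensitive strain growing. A weak guide may then lack enough Cas9, and one generation at several times the growth-arresting dose, followed by plating without inducer, can be worth trying.

Your blots show that you are already on the expression plateau. Going from 10 to 50 mM supplies no additional Cas9, even early on, so a burst of extra rhamnose has nothing to offer. Your successful guide also shows that the donor and repair machinery can produce this deletion.

Finding nothing in 300 colonies puts the other guide's frequency below about 3/300, or 1%, with 95% confidence. That does not prove it is completely inactive, but it is too poor for a class.

Pick two or three new spacers within the region, making sure their targets are absent from the donor and unique in the genome. Test them under your usual induction, with the good guide as a positive control. Confirm deletions using primers outside the homology arms, and sequence the products.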